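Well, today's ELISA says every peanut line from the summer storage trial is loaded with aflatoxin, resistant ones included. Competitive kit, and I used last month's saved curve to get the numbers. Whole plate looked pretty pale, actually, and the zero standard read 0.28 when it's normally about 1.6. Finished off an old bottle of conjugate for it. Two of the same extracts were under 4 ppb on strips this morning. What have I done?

Most likely you've read a weak plate against a healthy plate's curve, and the peanuts may be fine. In a competitive ELISA, less colour means more toxin. Your zero is only about 18% of its usual signal, so even a clean sample would look heavily contaminated on last month's curve. The strips support that. Discard today's numbers, since rescaling won't rescue so little signal.

These are the likely reasons for the pale plate, in order:

1. The old conjugate has lost activity. Use a fresh bottle matched to the kit lot, and check the dilution if it comes as a concentrate.
2. The substrate has deteriorated. Replace it if it is expired, already blue or fails the check below.
3. The reagents were cold, an incubation was short or the washing went wrong. Give everything 30 to 60 minutes at room temperature, make fresh wash buffer without azide, and don't let the wells dry.

Before spending another plate, run duplicate zeros and top standards with fresh conjugate and today's substrate, alongside a set with both fresh. If both zeros return to about 1.6, it was the conjugate or a slip on the day. If only the fresh substrate works, replace the old one. If both stay pale, mix a little conjugate directly with substrate. Rapid blue colour points to the coated wells or washing, so open a new kit and contact the supplier.

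Then rerun the samples in duplicate with a full standard curve on that plate, as you should on every run. Include a known clean extract, a spiked or reference peanut sample, and the two extracts you tested on strips. Keep the extracts tightly capped, cold and dark meanwhile, and re-extract if they exceed the kit's holding time. If any remain high on a valid plate, confirm by HPLC or LC-MS, because resistant lines can still accumulate toxin in storage.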